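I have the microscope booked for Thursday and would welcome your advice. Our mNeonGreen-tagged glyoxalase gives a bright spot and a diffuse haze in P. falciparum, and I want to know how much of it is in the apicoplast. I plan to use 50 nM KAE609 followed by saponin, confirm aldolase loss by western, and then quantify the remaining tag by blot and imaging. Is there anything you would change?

Use 1 µM for 2 h, with vehicle and 100 nM alongside. Lower doses can remove aldolase yet strand other cytosolic enzymes, exaggerating your apicoplast share. Apicoplast fluorescence can withstand 1 µM.

Start with synchronized 30–34 h trophozoites, normal-sodium medium and saponin proven to release aldolase only with drug. Persistent aldolase means checking stage and lot before escalating.

Normalize tag to EXP2, then divide the 1 µM value by the vehicle value. This dose is not established for every protein, so confirm that the haze vanishes and retention plateaus before quoting a fraction.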